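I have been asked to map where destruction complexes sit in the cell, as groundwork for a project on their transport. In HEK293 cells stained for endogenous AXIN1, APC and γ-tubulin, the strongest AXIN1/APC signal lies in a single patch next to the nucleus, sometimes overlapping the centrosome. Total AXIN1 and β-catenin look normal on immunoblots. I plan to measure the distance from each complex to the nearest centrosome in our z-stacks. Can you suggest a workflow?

A single patch in HEK293 cells is the detail that catches my attention. The line carries adenoviral E1B-55k, which pulls the cell's own AXIN1, APC, DVL2 and tankyrase into a perinuclear aggregate, generally one per cell and 1–4 µm in diameter. Your distances could simply describe where that aggregate lies. Normal blots cannot exclude this, because proteins can move without changing in abundance.

Reports vary from lab to lab, and a perinuclear location is insufficient to call something an artifact. It is also unresolved whether bodies overlapping γ-tubulin involve E1B-55k. I would test yours in this order.

First, image E1B-55k together with AXIN1, APC and γ-tubulin. Direct conjugates will solve host clashes, or you can pair E1B-55k with AXIN1 on sister coverslips. Count how often the patch carries the viral protein.

Second, define positive E1B-55k staining against cells that lack it, and segment the whole stack. Fill internal cavities, because the protein coats the aggregate with a shell roughly 220 nm thick. Allow a margin for optical resolution and channel misalignment, and review the masks by eye because their accuracy has not been formally tested.

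Third, put all AXIN1/APC objects overlapping the mask in a separate category, regardless of size. Remove them before thresholding weaker spots, and calculate centrosome distances for each category.

Fourth, transfect two independent E1B-55k siRNAs and a control separately, and verify depletion by immunoblot about 72 hours later. Ask whether the centrosomal patches persist, masking any leftover E1B-55k rods. Compare aggregates, remaining spots and diffuse staining across at least 100 cells per condition.

Finally, repeat the mapping in an unrelated, WNT-competent line free of E1B-55k. I would base the transport project there, since a mask cannot free trapped protein. Even then, treat visible spots as candidates, because native complexes may be too small to resolve.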